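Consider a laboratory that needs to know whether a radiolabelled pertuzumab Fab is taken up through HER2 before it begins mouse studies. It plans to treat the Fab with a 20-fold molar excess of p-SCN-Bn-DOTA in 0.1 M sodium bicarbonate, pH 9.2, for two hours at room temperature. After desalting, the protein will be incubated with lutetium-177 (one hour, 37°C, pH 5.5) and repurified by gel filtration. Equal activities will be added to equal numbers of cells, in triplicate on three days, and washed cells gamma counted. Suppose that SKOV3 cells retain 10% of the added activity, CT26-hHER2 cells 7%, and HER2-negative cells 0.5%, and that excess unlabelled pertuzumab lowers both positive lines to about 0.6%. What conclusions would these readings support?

The first comparison is between cell lines. SKOV3 cells retain 20 times as much activity as the HER2-negative cells, and CT26-hHER2 cells retain 14 times as much. Different lines can differ in nonspecific stickiness, so the stronger evidence comes from competition within each line. Unlabelled pertuzumab reduces both to about 0.6%, essentially the negative-cell level. Subtracting that background leaves 9.4% of the added activity specifically associated with SKOV3 and 6.4% with CT26-hHER2, or about 94% and 91% of their respective signals.

One might wonder whether the labelling chemistry has compromised the reagent, since the isothiocyanate reacts with lysines throughout the Fab and some lutetium could remain unchelated. For either problem to explain these readings, the free metal or damaged protein would have to associate selectively with HER2-positive cells and be displaced by pertuzumab. Neither would be expected to do so. Inactive Fab would lower the specific signal, while sticky contaminants would raise the blocked and negative values, which are small. Retention of only 7 to 10% is also no sign of failure, because the fraction bound depends on cell number, Fab concentration and affinity.

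Counting washed cells measures surface-bound and internalised activity together, so uptake here means total cell-associated activity. The difference between the two positive lines could simply reflect their receptor numbers.

Provided the three days agree, the readings support the conclusion that the lutetium-177 Fab still recognises the pertuzumab epitope after conjugation and labelling, and that over 90% of its uptake by both positive lines depends on HER2. This is the evidence of specificity the laboratory needs to proceed to mouse studies.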